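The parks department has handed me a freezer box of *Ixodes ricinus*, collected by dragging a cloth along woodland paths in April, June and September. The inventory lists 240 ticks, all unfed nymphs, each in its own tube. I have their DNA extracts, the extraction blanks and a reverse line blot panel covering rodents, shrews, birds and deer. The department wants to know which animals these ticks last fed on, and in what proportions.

Before I equate a detected host with the last meal, I should ask how many meals each tick has had. That reading fails in questing adults. Ticks digest blood inside midgut cells, where larval host DNA can survive two molts. In laboratory-fed adults it can appear about as often as nymphal host DNA, sometimes alone. One host in an adult could therefore belong to either stage, and two hosts could both be real. The evidence is thin and laboratories differ, so anyone working with adults should check it in ticks reared on known hosts.

My inventory, however, lists only unfed nymphs. Each has fed once, as a larva, so there is no earlier meal to confuse with the last one. The ordinary reading is right, and I will go ahead with it.

First, I will assay every extract in triplicate alongside the blanks, since a single aliquot can miss scarce template. Ticks that give no signal will be recorded as having no host detected. That could easily be half of them.

Second, I will confirm that the negative controls are clean and that the probes do not cross-hybridize. If a nymph shows more than one host, I will investigate contamination or interrupted feeding.

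Third, I will assign each accepted detection to the larval meal, counting a host once per tick however many replicates show it. Each host's share is its detections divided by all host detections. I will call these shares of detected meals and make no adjustment for blood DNA content, because richer blood is not necessarily detected better.

Finally, I will compare detection rates and shares across the three months. Signals fade after molting, possibly at different rates for different hosts, so a seasonal shift need not mean that feeding changed.

The department will get a straightforward table of the hosts these ticks fed on as larvae.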